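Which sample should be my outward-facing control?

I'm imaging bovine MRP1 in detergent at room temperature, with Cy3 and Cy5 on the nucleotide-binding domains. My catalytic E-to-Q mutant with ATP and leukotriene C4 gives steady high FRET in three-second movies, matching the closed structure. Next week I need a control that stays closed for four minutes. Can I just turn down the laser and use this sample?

Best answer: Expect it to reopen after about half a minute, just like wild type. Structures show which state is common, and your movies end before most openings. The same mutation holds TmrAB shut for tens of minutes, so its effect depends on the transporter.

Compare the mutant, wild type with 1 mM orthovanadate, and untreated wild type, all with 5 mM Mg-ATP and saturating substrate. Measure closed occupancy and dwells in long, dim movies, correcting with 1/τ_closed = 1/τ_observed − k_bleach. Vanadate isn't guaranteed either. Keeping half closed for four minutes requires τ_closed near 350 seconds.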